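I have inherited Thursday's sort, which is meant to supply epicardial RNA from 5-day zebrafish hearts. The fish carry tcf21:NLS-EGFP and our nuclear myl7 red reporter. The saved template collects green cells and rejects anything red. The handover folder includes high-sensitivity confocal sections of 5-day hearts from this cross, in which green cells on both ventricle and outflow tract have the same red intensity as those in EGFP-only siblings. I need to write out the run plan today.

My first question is whether rejecting red would cost me any real epicardium. It can with myl7:mCherry-CAAX at 96 hours, when some ventricular epicardial cells are weakly red. A strict gate then thins out the ventricular contribution and probably inflates that of the outflow tract. In that case I would locate the double-positive cells by microscopy and keep them.

That observation is limited to one reporter pair at one age, so other lines need their own look. Ours has had it. The sections are from the right cross and stage, were taken at high sensitivity, and show only background red in both regions. The fraction of ventricular cells lost to dim red is therefore essentially zero, and the gate has no reason to shift the regional mix. I will use the template.

1. I will bring nonfluorescent, green-only and red-only hearts to set thresholds and compensation on the day.

2. I will dissociate the experimental hearts, filter the suspension and add a viability dye that is distinguishable from both reporters.

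3. I will remove debris by scatter, select singlets by pulse shape and exclude dead cells.

4. I will collect green, red-negative events as epicardium. Any events with both colors are most likely doublets or cells with attached debris, so they can go to waste.

5. I will collect red, green-negative events in another tube as my cardiomyocyte reference.

6. After extracting RNA, I will check that postnb, wt1a and aldh1a2 are enriched and sarcomeric transcripts are depleted against that reference. This is the routine test of identity and purity.

7. I will record the line, age and gates, and describe the material as tcf21-positive epicardium from whole hearts, including the outflow tract.

Nothing here calls for a wider gate or more microscope time, so Thursday's booking stands.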